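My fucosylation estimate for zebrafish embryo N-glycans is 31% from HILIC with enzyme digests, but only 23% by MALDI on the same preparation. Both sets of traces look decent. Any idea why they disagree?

My best bet is that MALDI is under-reading. Zebrafish embryos carry abundant glycans that are both sialylated and fucosylated, and these ionise poorly and fragment in positive mode, so the neutral oligomannose glycans take too large a share.

The quickest test is to desialylate one labelled aliquot (2 M acetic acid, 80 °C, two hours), dry it and run it both ways in triplicate. If MALDI rises towards 31%, you have your explanation, and can desialylate or permethylate in future.

If the gap remains, or you already stabilise the sialic acids, check these in order:

- The digests may overcount. Bovine kidney fucosidase can contain other glycosidases, notably hexosaminidase, which may move unfucosylated, GlcNAc-terminated peaks overnight by about as much as fucose loss would. Coelution can also get a whole peak scored as fucosylated. Run MALDI before and after fucosidase alone, expecting losses of 146 Da per fucose. Losses of 162 or 203 call for a cleaner, preferably recombinant, enzyme.
- The calculations may differ. Compare the same set of glycans, counting each fucosylated molecule once, summing isotopes and adducts, and excluding hexose oligomers.
- MALDI may be missing minor species. Many small fucosylated peaks can fall below threshold, so desalt and accumulate more shots.

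I'd report the HILIC figure once the digests check out, because fluorescence response is nearly equal across glycans. Any peaks still in dispute can be collected for MS individually.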